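A fly geneticist naturally assumes that a driver catalogued as salivary-gland-specific switches genes on only in those glands. Yet coupling it to a cell-death gene can kill every larva, although glandless larvae can survive on soft food. The driver is probably active in vital tissues too.

A microscopist may similarly trust QUMA-1, a dye selective for four-stranded RNA in human cells. In fixed malaria parasites it also lights up DNA, so total brightness exaggerates the RNA. For the dye, and probably for the driver, a tool's reputation is narrower than its reach, and the target is credited with the difference. Consider a worked case.

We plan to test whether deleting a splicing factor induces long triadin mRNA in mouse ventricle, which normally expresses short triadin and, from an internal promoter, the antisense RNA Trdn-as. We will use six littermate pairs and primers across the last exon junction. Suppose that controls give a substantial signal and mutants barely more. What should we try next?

The assay equates one landmark with one product, so anything else bearing that landmark enters the total. As with the dye, and probably the driver, there is another contributor. The cardiac Trdn-as promoter works in both directions, and its sense RNA splices an unannotated first exon onto the host's 3′ exons. This raises the baseline by an unknown amount and compresses fold induction, so a real splicing regulator could be dismissed.

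More mice will not remove the bias, and DNase cannot remove an RNA. Change the tool, as the geneticist must. Place the forward primer before the internal promoter, around shared exon 8, and amplify across the splice into skeletal-specific exons 9–10. Rerun the same cDNA, calibrating both assays to skeletal muscle. If induction was masked, the upstream assay should show a lower baseline and a larger fold change.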